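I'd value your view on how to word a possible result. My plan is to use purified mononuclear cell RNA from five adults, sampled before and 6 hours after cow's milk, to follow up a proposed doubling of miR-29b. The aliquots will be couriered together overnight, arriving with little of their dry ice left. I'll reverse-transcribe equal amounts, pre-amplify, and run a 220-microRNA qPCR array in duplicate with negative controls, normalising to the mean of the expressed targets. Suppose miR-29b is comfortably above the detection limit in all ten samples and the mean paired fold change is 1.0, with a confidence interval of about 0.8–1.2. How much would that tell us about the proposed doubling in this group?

My first thought is the dwindling dry ice, but if some remains, the tubes should still be frozen. Purified RNA would tolerate even brief warming, and all ten travel together, so shipping shouldn't erase a paired difference. The signal is well above detection, and one microRNA doubling would barely move a mean of many targets. Five people is few, but the interval already reflects that, and its upper end is far below 2. So this would be good evidence against the doubling in this group. I'd write: “Mononuclear cell miR-29b showed no detectable change six hours after milk (fold change 1.0, CI 0.8–1.2), inconsistent with a mean twofold rise at that time.”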